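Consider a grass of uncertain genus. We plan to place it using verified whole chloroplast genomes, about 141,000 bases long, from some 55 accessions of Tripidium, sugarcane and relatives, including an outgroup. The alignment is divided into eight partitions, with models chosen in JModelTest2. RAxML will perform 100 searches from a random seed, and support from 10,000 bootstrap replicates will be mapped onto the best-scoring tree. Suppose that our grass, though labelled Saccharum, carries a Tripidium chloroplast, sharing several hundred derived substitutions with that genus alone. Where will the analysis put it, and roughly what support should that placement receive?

Let's start with what the program sees. The Saccharum label contributes nothing to the likelihood, while several hundred derived substitutions link our grass to Tripidium alone. If we put it with sugarcane, we must explain those through parallel changes or reversals, at an enormous likelihood cost.

Could the search stick at a local optimum, making our answer depend on the seed? For that to matter, all 100 searches would have to miss a hugely favourable move of one tip. With only about 55 accessions, that is very unlikely. Seeds might shuffle nearly identical accessions, but they should not change the genus.

Next we ask what else differs between our sample and the references. They may have been sequenced or assembled differently, and bootstrapping would not cancel such errors because it resamples the same alignment. But random errors mostly lengthen a terminal branch. To mislead us, a bias would have to copy hundreds of Tripidium-specific states, which is implausible in verified genomes.

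Now we size up the support. If we take roughly 300 diagnostic sites, each bootstrap replicate draws about 300 of them, give or take 17, so essentially every replicate retains overwhelming signal.

We should therefore find our grass with Tripidium, nested within it or sister to the sampled accessions, with bootstrap support at or very near 100% for the clade uniting them. Its exact position within that clade may be less certain. This identifies its chloroplast lineage, and we would need nuclear markers or morphology to distinguish mislabelling from hybrid ancestry.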